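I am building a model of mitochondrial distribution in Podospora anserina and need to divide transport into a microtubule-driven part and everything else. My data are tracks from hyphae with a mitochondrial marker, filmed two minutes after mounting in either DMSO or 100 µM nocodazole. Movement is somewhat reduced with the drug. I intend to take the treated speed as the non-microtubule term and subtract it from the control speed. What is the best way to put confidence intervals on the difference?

That difference cannot serve as your microtubule term until you know the treated cells lacked microtubules. Although 100 µM is about double a typical yeast dose, Podospora can retain bundles at 175 µM, and prompt, nearly complete loss takes around 350 µM. Any transport on remaining bundles would be assigned to the wrong term, and confidence intervals would not reveal that bias.

Calibrate with a tubulin reporter before fitting anything. Prepare nocodazole at 33 mM in DMSO and try approximately twofold steps between 30 and 350 µM, in the same kind of hyphae with the same two-minute wait. The highest dose needs 10.5 µL of stock per final mL and a control with about 1.1% DMSO. Use fresh dilutions that are free of crystals.

Collect new tracks at the lowest concentration that eliminates bundles, ideally with tubulin visible in a second channel. Test recovery after washout so that toxicity does not inflate the difference. These concentrations rest on little evidence, and labs disagree, so let your own tubulin images decide.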